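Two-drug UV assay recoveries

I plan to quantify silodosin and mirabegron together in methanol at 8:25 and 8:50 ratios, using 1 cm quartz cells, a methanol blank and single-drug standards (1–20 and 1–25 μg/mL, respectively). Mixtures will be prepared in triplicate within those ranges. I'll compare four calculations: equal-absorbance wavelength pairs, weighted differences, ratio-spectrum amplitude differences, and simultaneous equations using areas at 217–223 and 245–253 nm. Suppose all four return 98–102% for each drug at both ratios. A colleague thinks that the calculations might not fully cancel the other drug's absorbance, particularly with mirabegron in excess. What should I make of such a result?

These calculations were devised for clear, dilute solutions of known absorbers. They rely on each drug obeying Beer's law, on the spectra adding without interaction, and on their shapes being different enough to separate. Silodosin and mirabegron have different chromophores, and at micrograms per millilitre in methanol there is little reason to expect association. Your mixtures are the kind of material the methods suit.

Your colleague's mechanism is real in principle. Any uncancelled mirabegron signal would be assigned to silodosin, and the relative error would double between 8:25 and 8:50. But your experiment tests this directly. At 4 μg/mL silodosin with 25 μg/mL mirabegron, for example, recovery within 2% means a net error of no more than 0.08 μg/mL. Leakage large enough to matter would push recoveries outside that window, especially at the higher ratio. The four calculations share spectra and are not fully independent, but they weight them differently, so an accidental compensating error in all four at both ratios is implausible.

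The other concern is the 217–223 nm region, where methanol absorbs more and high total absorbance could compromise linearity. That would have to shift results by more than about 2% to alter your conclusion, and the area method's recoveries show that it hasn't at these concentrations.

I would take the result at face value: all four calculations cancel the other drug adequately, to within about 2%, at the ratios and concentrations tested, including the 6.25-fold mirabegron excess. Your colleague's concern has been tested and is not supported. Report the recoveries and their spread, and choose the routine calculation for precision and convenience. The claim covers these two drugs in methanol, and extending it to tablets or degraded samples would need recovery checks in those materials.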